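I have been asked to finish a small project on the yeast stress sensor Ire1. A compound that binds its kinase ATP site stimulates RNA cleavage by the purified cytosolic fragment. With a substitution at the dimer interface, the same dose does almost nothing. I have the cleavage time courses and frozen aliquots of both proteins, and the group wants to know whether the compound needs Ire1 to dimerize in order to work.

Does the mutant still bind the compound? Interface substitutions can weaken ATP-site binding several-fold in BRAF. I don't know whether Ire1 behaves likewise, but an empty pocket would also explain the silence.

I'll measure a fluorescent tracer's Kd on each protein, displace it with our compound, and calculate Ki = IC50 / (1 + [tracer]/Kd), keeping protein well below the IC50. If the mutant binds more weakly, these time courses are confounded, and I'll repeat them at saturation. I can argue for dimer dependence only with the compound bound and dimers demonstrably gone.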